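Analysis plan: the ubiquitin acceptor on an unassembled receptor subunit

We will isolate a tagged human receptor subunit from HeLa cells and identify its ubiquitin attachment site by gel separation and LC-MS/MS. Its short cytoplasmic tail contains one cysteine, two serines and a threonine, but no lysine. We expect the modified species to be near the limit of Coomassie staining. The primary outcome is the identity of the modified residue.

Samples will be denatured in SDS at room temperature without thiols, and any reduction will use TCEP. Routine boiling permits identification of thioester and ester sites on abundant E2, but heat causes serine ester loss and DTT cleaves thioesters, so conventional loading buffer and heating could erase a scarce site. Iodoacetamide will be excluded because its double adduct mimics diglycine.

Wild-type and C85S UbcH5c will provide the thioester and ester controls. Reactions containing 0.5–10 μM E2, 0.028 μM E1, 0.2 μM ubiquitin, 50 mM Tris-HCl pH 7.5, 50 mM NaCl and 5 mM MgSO4 will run for 30 minutes at 37 °C, with and without 5 mM ATP. Boiled and unheated aliquots of controls and subunit will be compared by blot. Boiling will be permitted only for abundant material, and only if conjugates are undiminished.

Bands will receive 10 ng/μL trypsin overnight in 50 mM ammonium bicarbonate and 5% acetonitrile, followed by extraction in 50% acetonitrile and 5% formic acid. Searches will include charges three and four and permit +114.0429 Da on lysine, cysteine, serine and threonine. The thioester control will pass only with fragments assigning the mass to cysteine.

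If controls and subunit both give sites, we will accept the assignment. Control failure will trigger troubleshooting. Failure of the subunit alone will not exclude lability, and will trigger a comparison with Arg-C Ultra and Lys-C at pH 5 and 37 °C for three hours. This step is exploratory, as its value for diglycine is unknown.

If no site emerges, SILAC will be used to seek depleted unmodified peptides. Light high-molecular-weight and heavy unmodified bands will be digested separately and mixed, with ratios normalised across the protein. Because peptide variation can exceed depletion, candidates will be mutated, and a recovering ratio will implicate a residue. Unchanged total ubiquitination will not eliminate a candidate, since others may compensate. We will assign a linkage only from fragment spectra, and otherwise report it as unresolved.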